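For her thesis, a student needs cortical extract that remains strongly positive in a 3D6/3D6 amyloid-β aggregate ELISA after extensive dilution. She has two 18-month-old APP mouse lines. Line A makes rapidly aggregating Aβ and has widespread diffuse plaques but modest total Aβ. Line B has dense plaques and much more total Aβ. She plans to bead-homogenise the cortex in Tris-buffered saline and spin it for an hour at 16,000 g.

**Question 1. Which line should she try first, and why?**

She should try A. Loose deposits probably fragment during homogenisation and remain in this supernatant, whereas B's dense cores mostly sediment. Choosing by total Aβ would count material that she throws away.

**Question 2. Would the answer hold at 100,000 g?**

Probably not, because the harder spin removes large suspended aggregates. Rapid aggregation may also have depleted A's small oligomers, leaving B ahead. Plaque compactness and spin force must be considered together, and a strong 16,000 g signal does not establish that oligomers are plentiful.

**Question 3. How can she confirm her choice?**

The pattern has limited support, so she should pilot both lines. She splits each supernatant, spins one portion at 100,000 g and measures both concentrations by serial dilution. The sedimentable share is 1 − C100/C16. She ranks the lines by supernatant volume times the dilution factor reaching her target signal. If the share is high, she avoids further clarification, mixes during dispensing, and checks aliquot agreement and recovery after freezing.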